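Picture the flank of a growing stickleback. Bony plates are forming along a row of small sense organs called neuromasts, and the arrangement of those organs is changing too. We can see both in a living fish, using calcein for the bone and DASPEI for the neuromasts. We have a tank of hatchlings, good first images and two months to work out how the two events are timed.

Most people would restain every fish with both dyes weekly, but DASPEI reportedly becomes unreliable with repetition, so a neuromast you fail to label looks like one that has vanished or not yet formed. Instead, track plates in one set of fish with weekly calcein alone. Chart neuromasts in others, double staining each just once, and line them up by plate count to infer the sequence. This caution may not hold everywhere, as laboratories have had mixed results. Check it across your whole schedule by comparing restained fish with equally developed siblings on their first staining.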